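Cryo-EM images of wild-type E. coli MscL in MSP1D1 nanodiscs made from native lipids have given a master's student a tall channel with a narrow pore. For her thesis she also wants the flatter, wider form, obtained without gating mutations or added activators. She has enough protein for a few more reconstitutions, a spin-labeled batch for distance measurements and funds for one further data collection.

Images sample whichever conformations the discs favor. Each scaffold fixes an area, so fewer retained lipids means more stretch per lipid and potentially more tension. Bulk thickness therefore need not predict shape. This mechanism is tentative, but thin DMPC leaves MscL closed, whereas long DSPC favors partial expansion.

She should assemble protein, scaffold and DSPC at 1:1:80 at room temperature, far below DSPC's melting point, and withdraw detergent overnight at 4 °C. She should make grids once DEER distances repeatedly depart further from the closed prediction than her native-lipid control does.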